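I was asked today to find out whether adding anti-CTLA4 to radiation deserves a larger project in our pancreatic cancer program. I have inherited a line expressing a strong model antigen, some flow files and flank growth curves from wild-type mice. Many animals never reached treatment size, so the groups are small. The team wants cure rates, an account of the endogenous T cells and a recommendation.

Growth curves from strongly antigenic grafts reflect an early CD8 response that can slow or eliminate them. Injecting more cells leaves that response in place. Suspending it briefly can give me a tumor in every mouse, and about three weeks later I should have a rich CD8 infiltrate with exhaustion markers, probably because antigen outlasts the antibody.

First I need a validated depleting clone, so I will order 2.43. The approach rests on one model from one laboratory, which calls for a pilot comparing take, growth and infiltration with isotype-treated mice.

On day 0, I will implant 2.5–5 million cells subcutaneously and give 200 µg of anti-CD8 intraperitoneally, with no further doses. Every arm gets this except my undepleted controls. I will confirm depletion in blood a few days later and follow recovery weekly, using a detection antibody that 2.43 does not mask. Baseline harvests and treatment begin at about three weeks, or later if recovery lags and humane endpoints permit.

My panel needs PD-1, CD39, LAG-3, TIGIT, Ki67, CD44, CD62L and an antigen multimer. I expect mainly CD44-positive, CD62L-negative cells. CD4 and Foxp3 stay in, since perhaps a quarter of the CD4 cells will be regulatory. I will also score take, count CD8 cells per gram and measure peptide-induced interferon gamma, because cells that look exhausted may still work.

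My biggest worry is recommending against a good therapy because of how I grew the tumors. Interrupting immunity at implantation can prevent cures by radiation plus anti-CTLA4, even when cell numbers look normal. Whether that applies three weeks after anti-CD8 has not been tested.

So undepleted mice must get the same treatments, and I will compare the residency marker CD103 on tumor-specific CD8 cells in both sets. If only undepleted mice are cured, I will suspect my setup before dismissing the combination.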